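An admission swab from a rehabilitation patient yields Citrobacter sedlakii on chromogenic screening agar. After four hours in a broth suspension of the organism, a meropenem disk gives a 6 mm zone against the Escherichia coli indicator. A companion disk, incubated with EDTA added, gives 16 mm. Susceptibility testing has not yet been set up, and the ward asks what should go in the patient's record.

Record "carbapenemase and class unconfirmed" and maintain precautions. At this heavy inoculum, the species' chromosomal serine enzyme SED-1 may degrade meropenem, while EDTA may imitate enzyme inhibition by suppressing the cells. Evidence for this is limited. Before reporting a metallo-β-lactamase, obtain carbapenem and ceftazidime-avibactam MICs and carbapenemase PCR. Repeat the assay with imipenem and imipenem-relebactam disks, including serine and metalloenzyme controls. Recovery with relebactam supports a serine enzyme. True producers can also appear susceptible and PCR negative, so finish inhibitor testing or sequencing before dismissing the result or ending precautions.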